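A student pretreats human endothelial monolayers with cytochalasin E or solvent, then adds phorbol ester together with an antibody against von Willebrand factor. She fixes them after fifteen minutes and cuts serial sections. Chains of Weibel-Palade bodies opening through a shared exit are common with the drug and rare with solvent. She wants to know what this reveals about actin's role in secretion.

**Does her normal-looking solvent control clear the antibody?**

No. Antibody alone adds little, but combined with actin disruption it greatly increases cumulative fusion. Trapped cargo probably stalls clathrin-mediated membrane retrieval.

**Could longer opening alone explain the chains?**

No. With cytochalasin alone, fused granules persist for minutes while neighbouring sites remain separate.

**What should she do?**

She should cross drug and solvent with antibody present or absent during stimulation, gold-label after fixation without permeabilising, and score the fraction of fused granules touching another. Only the antibody-free comparison measures the drug's own effect.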